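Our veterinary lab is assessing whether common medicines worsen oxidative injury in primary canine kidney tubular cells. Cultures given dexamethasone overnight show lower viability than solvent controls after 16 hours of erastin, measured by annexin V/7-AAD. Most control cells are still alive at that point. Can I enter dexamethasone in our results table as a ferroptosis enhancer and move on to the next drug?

Add later harvests first, because the ranking could flip. Dexamethasone depletes glutathione, but receptor-dependent ferritin induction and reduced labile iron may eventually outweigh that. Hold pretreatment constant and sample until control death is extensive. At each harvest, divide steroid viability by solvent viability in erastin-treated cultures from the same dog. A shift from below 1 to above 1, supported by a treatment-by-time interaction, indicates reversal. Measure ferritin, labile iron and glutathione early and late. This behavior is known from one human line, so let your canine time course decide the label.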